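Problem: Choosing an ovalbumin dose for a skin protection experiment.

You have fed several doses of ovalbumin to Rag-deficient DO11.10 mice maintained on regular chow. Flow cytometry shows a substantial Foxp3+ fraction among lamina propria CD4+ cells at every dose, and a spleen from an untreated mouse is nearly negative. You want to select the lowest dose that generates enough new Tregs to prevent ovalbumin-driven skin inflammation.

Measure the lamina propria of mice that received no ovalbumin before you choose any dose. Untreated animals of this strain can exceed the wild-type gut Treg frequency of roughly 10–30%, despite having essentially no thymic Tregs and very few splenic ones. Your lowest dose may have done nothing. Evidence for this background is limited and varies among laboratories, so your own controls must decide.

1. Sample untreated littermates in every compartment you will analyze, with wild-type mice for reference. Mesenteric nodes cannot stand in for intestine.
2. Compare chow with a purified casein diet, ideally introduced before weaning. Expect a smaller but persistent background, probably driven by cross-reactive food or microbial antigen. Give the zero-dose group the same base diet as the dosed groups.
3. Calculate Treg number as CD4+ T cell count multiplied by Foxp3+ fraction. Subtract the matching zero-dose mean at each dose, and show percentages alongside. A large fraction of a sparse population may be few cells.
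4. If the controls contain Tregs, check that they carry the transgenic receptor, are absent from the thymus and decline on purified diet before blaming the stain.
5. Do not assign origin by Helios, Neuropilin-1 or Treg-specific demethylation, because background cells can look thymic on all three. Frequent CD101 expression is only supporting evidence.
6. To show that the added Tregs are newly converted, deplete existing ones through a Foxp3-driven diphtheria toxin receptor and verify gut depletion before feeding. Alternatively, follow sorted naive Foxp3-negative cells in congenically marked hosts.
7. Challenge the skin with ovalbumin at each candidate dose, including zero. Background Tregs should not be assumed to protect, whereas effective feeding can yield more numerous, more activated Tregs and confer tolerance.

Choose the lowest dose that both raises Treg numbers above the matched baseline and reduces inflammation on challenge.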